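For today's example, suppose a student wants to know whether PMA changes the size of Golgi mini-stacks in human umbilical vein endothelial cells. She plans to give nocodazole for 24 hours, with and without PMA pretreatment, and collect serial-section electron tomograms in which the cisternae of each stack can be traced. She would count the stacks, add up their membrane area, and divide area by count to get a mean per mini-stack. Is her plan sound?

A mean per stack is right when each thing you count is one stack. With fluorescence images, that condition can fail. In cultured endothelial cells, nocodazole can leave mini-stacks paired as well as single, and a pair can be outlined as one object. If a fraction f of the objects are pairs, the mean per object is 1 + f times the mean per stack. Results differ between labs, so someone working with such images should plot length against intensity in their own cells and confirm suspected pairs at higher resolution.

Now look at what our student will see. Her tomograms show the cisternae of each stack. If two stacks lie side by side, she traces two sets of cisternae and writes down two. Whether they are stably linked or just temporary neighbors makes no difference to her count.

So she can proceed in the ordinary way. First, she chooses cells and regions by the same unbiased rule in both conditions, and codes the files so that she doesn't know the treatment while tracing.

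Second, she aligns the serial tomograms and follows each stack through them, giving it one identifier so that it isn't counted again in the next section.

Third, she sets a consistent rule for the edges of the volume, so that a cut-off fragment isn't measured as though it were a whole stack.

Fourth, she traces the cisternal membranes, sums their area within each cell's sample, and divides by the number of stacks that supplied that area.

Finally, she compares the treatments across independent cultures, since many stacks from one cell aren't independent replicates.

Should she adjust for pairing afterward? No, because both members of every pair are already in her denominator, and a correction would make her stacks seem too small. Her plan is sound, and she should report membrane area per mini-stack as calculated.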